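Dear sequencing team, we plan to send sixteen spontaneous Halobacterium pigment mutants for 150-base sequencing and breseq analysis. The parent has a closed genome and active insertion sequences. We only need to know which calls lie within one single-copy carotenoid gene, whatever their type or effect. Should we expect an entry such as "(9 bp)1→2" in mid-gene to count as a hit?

A call like that is built from reads that may cover only the margins of a larger change. Repeated DNA can go unreported, probably because its reads map elsewhere, so a whole insertion sequence may appear as nothing more than its duplicated target. This misleads anyone whose answer depends on the mutation's size, class or consequence.

Yours depends only on position. Nine extra bases and an element flanked by nine-base repeats both alter the same place in the same gene. Yes, expect it to count. We will run the standard analysis, filter by the gene's coordinates and send you the hits for each clone.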